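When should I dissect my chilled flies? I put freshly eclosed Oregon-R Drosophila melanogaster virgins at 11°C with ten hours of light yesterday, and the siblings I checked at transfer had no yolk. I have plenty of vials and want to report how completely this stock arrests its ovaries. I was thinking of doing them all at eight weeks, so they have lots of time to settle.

Best answer: Eight weeks will probably miss the deepest arrest, because dormancy weakens even while flies stay cold. Expect about half to show yolk in the first fortnight, the fewest around week three, and about half again by weeks six to nine. Spread your vials over weeks 1, 2, 3, 4, 6 and 9, dissecting at least four groups of ten each time. Count females with any chamber at stage 8 or later, and report the curve and its minimum. Those expectations come from limited evidence, so let your stock establish the timing.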